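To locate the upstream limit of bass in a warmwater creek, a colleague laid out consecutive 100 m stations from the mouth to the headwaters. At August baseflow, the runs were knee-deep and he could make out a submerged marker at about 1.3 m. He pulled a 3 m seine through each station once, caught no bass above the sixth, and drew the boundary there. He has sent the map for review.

The boundary may only mark where the net stopped catching bass. Snorkeling commonly finds them two to three times as often, and 1.3 m of visibility is sufficient. Slight murk is no argument for seining, because it reduces catches as well as sightings, and knee-deep water improves only the sightings.

Please snorkel the upper stations at least twice in good daylight, advancing upstream about 2 m per minute through all wadeable habitat. Since support comes from few regions, confirm the difference by snorkeling and then seining several lower stations. Redraw the boundary afterward.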